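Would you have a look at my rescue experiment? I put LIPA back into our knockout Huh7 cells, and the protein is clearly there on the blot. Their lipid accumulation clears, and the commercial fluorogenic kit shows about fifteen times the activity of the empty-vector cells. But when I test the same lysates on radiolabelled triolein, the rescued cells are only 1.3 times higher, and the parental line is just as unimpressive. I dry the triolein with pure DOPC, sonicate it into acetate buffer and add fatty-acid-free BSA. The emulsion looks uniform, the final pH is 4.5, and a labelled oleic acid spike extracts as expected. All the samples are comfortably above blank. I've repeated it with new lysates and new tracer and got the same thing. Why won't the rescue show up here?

Your rescue has worked, and the pure DOPC emulsion is the likeliest problem. LAL acts poorly on triolein behind a neutral phosphatidylcholine surface, because it needs negatively charged lipid to bind well. Other acid lipases that don't need it may then supply much of your signal. The kit substrate doesn't present that barrier, and the weak parental signal also points to the assay.

Using parental, empty-vector and rescued lysates, compare these at equal triolein concentration and pH 4.5:

- Keep your DOPC emulsion as the baseline.
- Replace a quarter of the DOPC with phosphatidylinositol (PI) before drying. This is my first choice, although cardiolipin or the lysosomal lipid BMP should also help. A workable substrate is 300 µM triolein with 45 µM DOPC/PI (3:1 molar) and optionally 17 µM BMP, mixed with an equal volume of lysate.

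Run each with and without about 10 µM Lalistat 2, preincubated for 15 minutes, and take the difference as LAL activity. Report the resistant remainder separately. Being above blank doesn't establish that you're measuring LAL, since the knockout is above blank too. If I'm right, inhibitor-sensitive activity will rise sharply in the parental and rescued samples only.

If the gap stays small, try dispersing the triolein with Triton X-100 and sodium taurocholate, titrating both against a detergent-free control because Triton can lower activity. You can also reduce the BSA, which can compete for the droplet surface.

Include fivefold and twentyfold dilutions of the rescued lysate and keep hydrolysis below about 10%, so that substrate depletion doesn't hide the difference once the assay works.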